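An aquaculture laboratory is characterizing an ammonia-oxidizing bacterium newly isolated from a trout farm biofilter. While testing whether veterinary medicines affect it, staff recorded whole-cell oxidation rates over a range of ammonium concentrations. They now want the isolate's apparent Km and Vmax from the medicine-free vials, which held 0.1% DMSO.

If solvent scales both parameters by a, rates follow v = aVmax × S/(aKm + S). This fits as neatly as uninhibited data, so only solvent-free curves can reveal a.

Without affecting growth, 0.1% DMSO can make a roughly 0.9 to two-thirds, apparently lower in Nitrosospira multiformis than Nitrosomonas europaea. Evidence is mixed and may not transfer, so test this isolate.

Run paired saturating curves with and without DMSO on four independent cultures. Report solvent-free values, reusing the original vials' data only if both parameters' 95% ratio intervals lie within tolerance.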